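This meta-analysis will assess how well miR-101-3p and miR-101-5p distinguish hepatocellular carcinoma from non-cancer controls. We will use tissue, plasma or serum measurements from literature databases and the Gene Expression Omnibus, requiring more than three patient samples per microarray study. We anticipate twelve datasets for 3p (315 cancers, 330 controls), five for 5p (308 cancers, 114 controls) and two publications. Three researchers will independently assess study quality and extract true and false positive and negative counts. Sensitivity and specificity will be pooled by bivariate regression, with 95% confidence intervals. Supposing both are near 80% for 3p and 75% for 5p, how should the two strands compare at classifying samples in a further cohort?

These results would not establish which strand will classify a further cohort better. We will read them as showing moderate discrimination by both, with a numerical lead for 3p that could vanish or reverse when the two are measured in the same samples.

The first reason is precision. Even treating all samples as one simple study per strand, with independent groups, the five-point difference has a rough 95% margin of seven points either way for sensitivity and nine for specificity, where 5p has only 114 controls. Both intervals include zero. Variation between studies will probably widen them, and five datasets give little information about that variation. Shared samples could sharpen the comparison, but only through a paired analysis, which separate pooling does not provide.

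The second reason is that the estimates come from different collections of studies. At least seven of the twelve 3p datasets have no 5p counterpart, so strand is mixed up with specimen type, platform, cutoff and choice of controls. Separating tumour from adjacent liver is a different task from separating patients from healthy donors by serum, and a different mix of those tasks could easily produce five points with no real difference between strands. Bivariate regression allows for variation between studies but does not make the two collections comparable. Where cutoffs are chosen from the same small datasets used to score them, both strands will also tend to do worse in new samples.

We will therefore report each pooled estimate with confidence and prediction regions, separate tissue from blood where numbers allow, and compare strands directly only in datasets that measured both. Unless that paired comparison shows a clear and consistent difference, choosing between them will require measuring both in one independent cohort, using the intended specimen type and cutoffs fixed in advance.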